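Dear colleague,

Turning human stem cells into blood vessel progenitors can be done with two factors, SOX17 and FGF2. When purity disappoints, it is natural to add more FGF2, but that doesn't close the gap. Cells previously maintained in E8 medium can convert more completely than those from mTeSR1, for no known reason.

Likewise, peroxide produces hardly any disulfide-linked p53 protein in cells raised on high glucose, probably because they remove the bonds rapidly. Swapping to buffer during exposure fails, and the fix begins with growth in low glucose. Both problems are set up before the experiment seems to start. That brings me to your plan.

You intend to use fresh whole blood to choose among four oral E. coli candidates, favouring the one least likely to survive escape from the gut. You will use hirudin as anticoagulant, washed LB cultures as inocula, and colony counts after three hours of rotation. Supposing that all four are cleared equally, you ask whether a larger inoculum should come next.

A larger inoculum would be your extra FGF2, and the wash is your swap to buffer. Neither revisits the broth in which the cells acquired their state. You might call four strains equally safe when their gut-grown forms are not.

I would try a second growth medium. In serum, a probiotic E. coli killed after LB can multiply after M9 glucose, by an unknown mechanism. The little evidence available shows cells from mouse feces behaving like the M9 cultures. Whole blood adds phagocytes, so treat this as a suspicion for your assay.

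Dilute washed starters 1:100 into LB and M9 with 0.4% glucose, and grow for 16–24 hours to a matched phase. Test both promptly in the same blood, with serum alongside, which should show whether the effect carries over. Keep both media, since you need each strain's highest survival, and if possible confirm your choice with uncultured fecal bacteria from mice carrying it alone.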